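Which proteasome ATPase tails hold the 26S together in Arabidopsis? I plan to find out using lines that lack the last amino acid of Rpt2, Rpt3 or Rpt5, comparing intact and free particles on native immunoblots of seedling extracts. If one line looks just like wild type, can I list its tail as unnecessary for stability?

Your lines keep two of the three HbYX motif residues, so a normal blot cannot clear the whole tail. In budding yeast challenged with the chaperone Nas6, a one-residue deletion can miss an Rpt2 contribution that the full deletion reveals. That is a risk in Arabidopsis, though the same tail need not mislead. Keep any line with a clear defect. For the rest, delete all three residues, holding a milder or conditional allele in reserve. Confirm that the plants are viable and have enough 26S, then repeat the assay before judging those tails.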